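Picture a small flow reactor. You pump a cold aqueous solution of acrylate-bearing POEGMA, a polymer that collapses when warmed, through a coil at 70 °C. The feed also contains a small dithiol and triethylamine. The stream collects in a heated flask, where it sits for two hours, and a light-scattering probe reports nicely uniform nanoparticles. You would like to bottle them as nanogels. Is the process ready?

Readings like these arise whenever hot chains clump together, bonded or not. Collapse from water probably leaves the dithiol and amine largely outside, so your particles may simply dissolve in the bottle. Change how the ingredients arrive. Put polymer, dithiol and amine together in tetrahydrofuran, at one thiol per acrylate. Promptly drip that into three volumes of stirred water at 70 °C, vented in a hood, and keep it hot for two hours. The evidence is narrow, so cool a sample and watch the probe. Real nanogels swell, while mere clumps disappear.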